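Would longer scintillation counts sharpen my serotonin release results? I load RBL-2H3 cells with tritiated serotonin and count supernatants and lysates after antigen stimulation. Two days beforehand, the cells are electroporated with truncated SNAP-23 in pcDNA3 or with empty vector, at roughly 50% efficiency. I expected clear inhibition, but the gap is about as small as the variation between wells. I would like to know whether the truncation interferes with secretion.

Put both cultures in 0.6 mg/ml G418 for one day, beginning 24 hours after the pulse. Untransfected cells release serotonin too, masking about half the inhibition however long you count. Because pcDNA3 confers neomycin resistance, even this brief exposure can leave close to 90% of survivors transfected. Double your starting cells, wash out the dead ones, then load and sensitize equal viable numbers. The approach has had little independent testing, so verify enrichment with EGFP in the same backbone and check that selected controls still secrete normally.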